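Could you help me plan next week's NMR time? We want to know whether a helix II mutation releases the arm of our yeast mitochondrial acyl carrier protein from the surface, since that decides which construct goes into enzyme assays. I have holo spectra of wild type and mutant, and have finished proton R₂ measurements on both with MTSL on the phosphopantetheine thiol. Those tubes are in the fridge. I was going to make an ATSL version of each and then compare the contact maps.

Make your references from the refrigerated tubes. ATSL can itself restrict the arm into two long-lived states, doubling key peaks without any warning from the mass. That could masquerade as a mutation effect.

Treat each MTSL sample with fivefold excess ascorbic acid for two hours at 25 °C, which changes the label by only one hydrogen. Verify the pH, let peak recovery finish, and repeat your measurements. Subtract reduced from paramagnetic R₂, then compare constructs. The ATSL warning rests on slim evidence, but check any reference against holo and reject doubling.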